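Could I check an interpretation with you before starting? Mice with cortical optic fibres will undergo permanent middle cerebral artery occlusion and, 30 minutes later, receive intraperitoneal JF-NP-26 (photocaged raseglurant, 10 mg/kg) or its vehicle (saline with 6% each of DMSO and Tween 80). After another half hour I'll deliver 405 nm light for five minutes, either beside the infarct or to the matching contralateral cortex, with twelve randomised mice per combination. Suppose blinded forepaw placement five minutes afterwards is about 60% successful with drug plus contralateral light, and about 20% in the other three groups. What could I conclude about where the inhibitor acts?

The inference rests on drug and light working only together, and only at one site. DMSO and Tween 80 can affect ischaemic injury and drug entry into the brain, but every group receives them. Likewise, fibre damage and heating or photochemistry from violet light occur in the illuminated vehicle groups, which remain at 20%. Intact caged drug is present in the mice lit beside the infarct, which also remain at 20%. None of these alone explains a threefold improvement.

Uncaging could nevertheless have effects beyond the intended spot. It releases a coumarin fragment as well as raseglurant, and either could enter the circulation. However, 405 nm light is strongly scattered by tissue and absorbed by haemoglobin, so conversion is confined to roughly a millimetre or less from the tip. The small amount escaping would be greatly diluted, making a remote action within minutes unlikely. The fragment, or photosensitisation by the cage, would have to restore a coordinated movement, which is much less plausible than an effect of the known mGlu5 inhibitor released alongside it.

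Unequal delivery deserves more weight. The drug is injected after permanent occlusion, so poorly perfused cortex may receive less. Collateral flow should supply tissue beside the infarct, although exposure could be substantially lower close to the core. This limits the meaning of the negative result there, but cannot create the positive result on the other side.

The supported conclusion is that releasing raseglurant in the matching contralateral cortex is sufficient to improve forepaw placement acutely, most likely through local mGlu5 inhibition, whereas the same procedure beside the infarct is ineffective. The speed points to altered activity in surviving circuits rather than tissue rescue. The result would not establish lasting recovery, or that peri-infarct receptors are irrelevant at equal drug exposure.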